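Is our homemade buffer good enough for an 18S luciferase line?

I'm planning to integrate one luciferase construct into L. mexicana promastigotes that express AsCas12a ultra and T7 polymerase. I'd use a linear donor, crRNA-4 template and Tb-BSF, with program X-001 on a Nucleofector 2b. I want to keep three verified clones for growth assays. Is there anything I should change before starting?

No, your setup suits the job. Yield becomes a problem when a pooled library needs millions of independent transfectants. That is when the Lonza Basic Parasite kit protocol pays off, with its roughly 20-fold advantage over Tb-BSF in this system.

You have one construct and want three clones. A routine Tb-BSF cuvette with crRNA-4 cutting will give you far more than that, so any extra would just be discarded. Transfect as planned, clone by limiting dilution under selection, and keep three clones with correct integration and a good luciferase signal.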